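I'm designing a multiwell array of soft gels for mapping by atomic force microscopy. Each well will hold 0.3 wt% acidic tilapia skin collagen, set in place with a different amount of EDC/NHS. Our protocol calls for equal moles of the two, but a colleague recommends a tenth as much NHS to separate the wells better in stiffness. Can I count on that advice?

Equal moles would crowd your wells into a smaller stiffness span with uneven steps. Your colleague's ratio works for this kind of collagen, giving storage moduli of roughly 150 to 1,500 Pa across 22 to 100 mM EDC, although your lot, salt or pH could shift both the optimum and the numbers. Indentation usually reports Young's modulus, so check against those figures by rheometry, using three discs each at 22, 50 and 100 mM. Make that pilot at NHS:EDC 0.1, and assign doses to wells from the resulting curve.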